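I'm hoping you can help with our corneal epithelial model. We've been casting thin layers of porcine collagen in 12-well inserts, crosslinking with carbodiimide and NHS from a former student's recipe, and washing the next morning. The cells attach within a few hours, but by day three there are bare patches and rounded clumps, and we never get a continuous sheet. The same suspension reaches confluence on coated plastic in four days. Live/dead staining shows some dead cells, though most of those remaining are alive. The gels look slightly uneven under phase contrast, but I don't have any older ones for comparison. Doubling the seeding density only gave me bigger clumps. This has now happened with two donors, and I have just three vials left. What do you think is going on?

My best bet is that the gel surface supports initial attachment but not lasting spreading, so the cells pull together into clumps. Corneal epithelium prefers basement membrane proteins, and heavy carbodiimide crosslinking uses up the collagen carboxyl groups that integrins bind. Good growth on plastic, mostly live cells and bigger clumps at higher density all fit. I'd coat the washed gels with collagen IV at about 50 µg/mL plus fibronectin or laminin at 10 µg/mL for two hours at 37 °C, and try a fifth to a tenth of the EDC/NHS.

Next is residual reagent or acidity, which live/dead staining can understate because dead cells float away. Wash both sides of the insert at least five times over 24 hours, then equilibrate overnight in medium. The third possibility is that the gel is too soft, or is thinning or tearing. Check whether collagen remains beneath the bare patches. If it doesn't, cast a thicker, more concentrated layer, level and humidified, and keep the original crosslinker dose. Slight unevenness alone wouldn't worry me.

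Don't thaw a vial just to troubleshoot if you can use spare cells or a corneal epithelial line. Compare the current and reduced crosslinker doses, each with and without coating, all thoroughly washed. Alongside, grow cells on coated plastic in fresh medium and in medium incubated overnight with a gel washed your old way. Poor growth in that medium points to leachables, while rescue by coating or less crosslinker points to adhesion. Include a coated insert without gel to check the insert conditions themselves. You should know by day three or four.

Then confirm the best condition with one vial at your normal density, freezing some early-passage cells if they expand well. Keep cultures submerged in your usual growth medium until confluent, since raising calcium or airlifting early can worsen gaps. If the gels still fail, collagen IV-coated inserts are a sound fallback for a barrier model.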